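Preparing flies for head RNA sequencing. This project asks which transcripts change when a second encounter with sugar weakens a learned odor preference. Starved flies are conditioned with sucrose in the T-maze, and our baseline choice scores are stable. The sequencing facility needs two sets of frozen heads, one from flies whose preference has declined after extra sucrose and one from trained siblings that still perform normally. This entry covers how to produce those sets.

1. Three hours after conditioning, give five minutes of dried sucrose in agar vials like the starvation housing. Sucrose in maze tubes leaves memory intact, so you would sequence flies that had merely eaten.
2. Add no odor, because a novel scent protects the memory.
3. Move siblings through plain-paper vials to match handling.
4. Test spare flies from both sets at six hours, and submit heads only if sucrose lowered the score. This check matters because the evidence comes from one laboratory, and nobody knows why vials work.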